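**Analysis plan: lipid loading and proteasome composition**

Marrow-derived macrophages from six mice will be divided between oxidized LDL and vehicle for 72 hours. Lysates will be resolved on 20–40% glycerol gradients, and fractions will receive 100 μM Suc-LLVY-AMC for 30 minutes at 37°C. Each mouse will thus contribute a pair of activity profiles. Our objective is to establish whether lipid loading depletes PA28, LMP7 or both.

All lysates will be immunoblotted for both PA28β and LMP7, and each mouse's treated-to-vehicle band ratios, corrected for loading, will be the primary outcomes. Cleavage will be secondary because it can remain near normal without PA28, and β5 replaces absent LMP7. The literature conflicts, without explanation, over whether that replacement decreases, maintains or increases activity.

We will therefore first test wild-type cells and both knockouts under our conditions, expressing summed peaks relative to wild type. Their separation and replicate variability will set any activity thresholds. Unchanged peaks will not exclude depletion.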